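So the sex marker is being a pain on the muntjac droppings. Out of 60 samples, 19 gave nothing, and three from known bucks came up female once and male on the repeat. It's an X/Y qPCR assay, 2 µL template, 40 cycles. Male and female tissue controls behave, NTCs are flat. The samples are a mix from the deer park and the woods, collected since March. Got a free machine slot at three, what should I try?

Use the slot to test low template against inhibition. Low template is my bet, since bucks flipping from female to male is classic Y dropout, and the clean controls suggest the assay is sound.

Take the three bucks, six failures and two good samples, and run each in duplicate:

- Run 2 µL neat as your baseline.
- Try 4 to 5 µL if the reaction has room. Improvement points to low template.
- Try 2 µL of a 1:5 dilution. Improvement here points to inhibition.
- Spike 2 µL of extract with dilute male tissue DNA. A delay of over one or two cycles against the spike in water also means inhibition.

That's 88 wells, leaving eight for NTCs, the spike alone and tissue controls. Stay at 40 cycles, as more won't recover a missing Y copy.

For inhibition, dilute or clean up, and add BSA at 0.4 µg/µL. For low template, re-extract from pellet surface swabs and elute in 50 µL. If that fails, collect fresher pellets or try a multicopy Y target. Shaking a just-dropped pellet in lysis buffer, then removing it and freezing the liquid for extraction, may recover more surface cells, but check it against swabs on your known bucks first. Sort the failures by site and date too, since weathered droppings may explain most of them.

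From now on, call males on two Y positives, and females only on three Y-negative replicates with X comfortably above the dropout range, which a male DNA dilution series will show you. Recheck your existing females, as some may be bucks.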